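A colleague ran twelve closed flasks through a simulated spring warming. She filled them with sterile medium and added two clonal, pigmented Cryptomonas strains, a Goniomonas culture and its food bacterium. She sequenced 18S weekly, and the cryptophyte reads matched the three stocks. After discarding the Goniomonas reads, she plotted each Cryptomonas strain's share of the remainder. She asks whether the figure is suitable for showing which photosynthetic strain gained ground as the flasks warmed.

The figure is suitable, and the filtering can stand.

This kind of filtering becomes doubtful in natural water. There, cryptophytes without chloroplasts appear to be classified alongside photosynthetic relatives, so they remain after Goniomonas and the heterotrophic CRY1 lineage have been removed. Support for that is still limited, but it is a reason to base a lake's photosynthetic curve on cells scored for plastids.

Her flasks, however, began with sterile medium and known cultures. Both Cryptomonas clones are pigmented, the only heterotrophic cryptophyte is the one she added, and the reads match those stocks. No unidentified wild population is present to shelter under a photosynthetic name. Discarding Goniomonas therefore removes exactly what she intended, and probe labeling with plastid scoring would be unnecessary work.

She should keep the plot, show the replicate flasks and label the axis as the share of Cryptomonas 18S reads. As usual, the strains may differ in gene copy number, so she should interpret the direction of change without equating read shares with cell shares.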